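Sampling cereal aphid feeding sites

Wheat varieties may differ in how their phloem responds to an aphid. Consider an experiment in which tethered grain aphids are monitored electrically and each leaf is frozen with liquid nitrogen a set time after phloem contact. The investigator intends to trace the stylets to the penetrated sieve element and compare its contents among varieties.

A sample serves this purpose only if the stylets remain in it, and the natural practice of pouring onto the insect may forfeit them. On melon, tethered aphids are described as leaving embedded stylets more frequently when the opposite leaf surface receives the nitrogen, with about one success per two or three freezes. Neither the benefit nor that rate is established for wheat.

The leaf is therefore fastened to a support that also bears the tether, and turned so that the aphid is lowermost. Nitrogen is frozen under vacuum, remelted by admitting air, and poured on the top surface within about 15 seconds. Powdered dry ice keeps the tissue frozen until substitution in cold 95% ethanol. Leaves are examined even when the aphid's body is missing.

Before varieties are compared, roughly ten such freezes are interleaved with ten direct ones, using identical nitrogen preparation, volume, pouring height and wire slack. Scoring stylet retention and tissue quality will expose a gross difference and give a rough yield for planning extra freezes. Unless direct pouring proves clearly superior, all varieties are frozen from the opposite surface.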